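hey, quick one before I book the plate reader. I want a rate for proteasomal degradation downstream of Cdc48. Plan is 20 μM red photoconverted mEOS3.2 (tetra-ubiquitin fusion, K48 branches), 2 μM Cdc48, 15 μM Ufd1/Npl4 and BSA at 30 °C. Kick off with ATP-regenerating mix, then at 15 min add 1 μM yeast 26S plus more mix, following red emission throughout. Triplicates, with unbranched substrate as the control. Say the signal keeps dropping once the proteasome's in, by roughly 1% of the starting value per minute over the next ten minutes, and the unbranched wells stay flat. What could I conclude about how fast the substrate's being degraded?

A red mEOS3.2 molecule enters the well with its backbone already broken, because photoconversion cleaves the chain beside the chromophore. Its barrel holds the two pieces together. Once ATP arrives, Ufd1/Npl4 delivers it to Cdc48, which pulls that barrel apart. The fragments separate and essentially cannot refold, so the molecule goes permanently dark before meeting any proteasome.

At 15 minutes, the proteasome therefore finds two populations. Unfolded molecules may be degraded, but have no fluorescence left to lose. Folded molecules still glow, but without a good unstructured initiation region they must wait for Cdc48, and they too go dark before being cut.

Could continued unfolding explain the whole decline? A loss of 1% per minute from 20 μM is 0.2 μM per minute, or only about 0.1 substrate per minute per Cdc48 if the 2 μM refers to hexamers. That is well within its capacity. Subtracting the earlier slope would not isolate degradation, since the addition also refreshes ATP, and the proteasome can trim ubiquitin chains or clear competing unfolded products. Photobleaching is an unlikely explanation given the flat unbranched wells, but that substrate is poorly recruited to Cdc48, so it cannot separate unfolding from proteolysis.

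The result would show branch-dependent unfolding at roughly 0.2 μM per minute, and would give no degradation rate, which could even be zero. A better substrate is unconverted green mEOS3.2, whose intact chain can refold. It should approach a steady state of unfolding and refolding, after which proteasomal capture makes the loss permanent. That decline should be compared with mock addition, inhibited proteasome and no-Cdc48 wells, and confirmed by following substrate loss or peptide formation in timed samples.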